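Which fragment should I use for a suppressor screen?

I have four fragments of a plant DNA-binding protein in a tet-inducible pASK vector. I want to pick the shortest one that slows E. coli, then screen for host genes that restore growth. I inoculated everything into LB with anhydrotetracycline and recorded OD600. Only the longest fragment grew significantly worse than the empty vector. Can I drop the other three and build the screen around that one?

Keep all four for now. Anhydrotetracycline supplied from the outset can slow the empty-vector strain itself, even at a dose that plasmid-free cells tolerate. Shorter fragments might be inhibitory and yet fail to stand out against that control. A screen under those conditions could also recover genes that merely relieve the vector's response.

Redo the ranking with later induction. Start at least three cultures of every strain at OD600 0.05, wait until 0.5, and split them between 0.2 µg/mL inducer and solvent. Follow the curves, and at two hours calculate D = log2(OD now / OD at induction). Subtract uninduced D from induced D, and choose the shortest fragment whose difference is clearly more negative than the empty vector's.

That ranking is trustworthy only if the empty vector grows the same with and without inducer, as 0.5 is a starting point with modest evidence behind it. If it fails, lower the dose or wait longer, and verify expression. Weak inhibitors may still be missed in so few doublings. Repeat the vector check under your actual screening conditions.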